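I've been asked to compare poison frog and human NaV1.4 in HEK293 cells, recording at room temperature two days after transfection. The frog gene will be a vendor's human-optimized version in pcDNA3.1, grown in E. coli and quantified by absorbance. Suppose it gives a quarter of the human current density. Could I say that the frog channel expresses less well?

I'd be treating equal masses of DNA as equal doses of gene, after a period of growth. A culture can enrich for defective copies when intact ones handicap their carriers, and weighing the product won't show it.

That is probably what happens with this frog gene, which ordinary optimization doesn't stabilize. A partly deleted preparation would exaggerate the gap. However, intact recoded frog channels also give modest currents, so a quarter would prove neither poor expression nor rearrangement.

I need a dependable plasmid first. For this gene, that comes from resynthesis with the DNA pushed as far from the native sequence as the same protein allows. I'll pick the least similar synonyms, weed out new repeats and promoter-like motifs, and have the vendor's optimization switched off. I'll interpret currents, alongside mock controls, only after confirming intact regrowth and digesting and fully sequencing the preparation I transfect.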